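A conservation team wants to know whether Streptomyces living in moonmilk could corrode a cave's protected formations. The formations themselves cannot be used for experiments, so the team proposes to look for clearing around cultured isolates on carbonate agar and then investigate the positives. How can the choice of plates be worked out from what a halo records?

A halo appears only when a strain can dissolve carbonate and does so on the medium supplied. The count therefore depends on the recipe.

Let p be the fraction of isolates that clear minimal agar without sugar. For moonmilk Streptomyces, expect a majority. Glucose at 5 g/l suppresses many of them, so the fraction clearing with it is about p/3. Roughly 0.1 of all strains clear only with glucose, making the fraction detectable on either plate about p + 0.1.

Glucose alone thus recovers (p/3)/(p + 0.1) of detectable dissolvers, which is under a third. The sugar-free plate recovers p/(p + 0.1), which exceeds four fifths when p is above a half. These proportions may differ in this cave, and paired plates will show whether they do.

It follows that the primary plate should be minimal agar with 2 g/l CaCO₃ and no added sugar, read after 4 weeks at 28°C. Because overlooked strains matter here, the team should run the glucose plate too. Since halos cannot establish corrosion underground, it should take positives from either plate into tests on expendable calcite under cave-like conditions.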